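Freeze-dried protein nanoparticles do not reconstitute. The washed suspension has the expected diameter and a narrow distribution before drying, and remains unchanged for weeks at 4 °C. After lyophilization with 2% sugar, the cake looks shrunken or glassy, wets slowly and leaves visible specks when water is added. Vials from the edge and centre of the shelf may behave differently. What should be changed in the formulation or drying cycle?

The cake has most likely collapsed because the product was too warm during primary drying, and 2% sugar may also be too little to keep the particles apart. I'd change both, using 5 to 10% trehalose or sucrose and a colder cycle. Avoid glucose, which collapses at a much lower temperature, and mannitol alone, which crystallizes and protects poorly. Wash the particles into water or 5 mM histidine at a pH where they are stable, since salt lowers the collapse temperature and sodium phosphate acidifies on freezing.

Fill vials no deeper than 1 cm, cool at about 1 °C/min to −45 °C and hold for two hours. Dry at 50 to 75 mTorr with the shelf near −30 °C, keeping the product below about −35 °C, since sucrose collapses near −32 °C and trehalose slightly higher. Allow 24 to 48 hours or more, and continue until the product probes reach shelf temperature or the Pirani and capacitance gauges converge, then add a few hours. Warming while ice remains is another common cause of a shrunken cake. Finally, ramp at 0.1 to 0.2 °C/min to 25 °C, hold for six hours and stopper under vacuum or dry nitrogen.

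The quickest diagnostic is to freeze and thaw samples with 2, 5 and 10% sugar, then measure size. Growth at this stage means the formulation needs more protection, while an unchanged size points to drying. Vial position helps too. Worse edge vials suggest radiant heat, so surround them with a ring of empty vials, whereas worse centre vials suggest that primary drying ended too early.

Reconstitute with the original volume of water, wait five minutes and swirl. If a good cake still leaves specks, add 0.01 to 0.05% polysorbate 80 before drying or halve the particle concentration. A manifold dryer offers little temperature control, so use shallow fills with trehalose or borrow a shelf dryer. Meanwhile, your refrigerated suspension will serve for work lasting a few weeks.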